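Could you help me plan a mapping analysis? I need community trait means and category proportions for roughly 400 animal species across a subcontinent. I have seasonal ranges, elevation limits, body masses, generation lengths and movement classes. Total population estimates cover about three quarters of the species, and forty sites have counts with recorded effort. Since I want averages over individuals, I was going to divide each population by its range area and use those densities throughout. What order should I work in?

Make your first map with every species weighted equally, and treat the density version as an alternative that has to earn its place. This choice is likely to matter most.

The gap between a species average and an individual average depends on how abundance covaries with the trait locally. That relationship can be close to zero, leaving little to correct. Your densities, however, assume that an animal is equally common everywhere it occurs. They can give most of a cell's weight to the wrong species and lose much of the agreement with field data.

Work in this order:

1. Select ranges for the season of your counts, cut out unsuitable elevations, and lay them over an equal-area grid. Include the quarter of species without population figures.
2. Convert mass and generation length to logarithms.
3. Calculate each cell's mean as Σt/S, with t the trait value and S the number of species. For proportions, divide the species in a class by S. Do not pool full migrants, altitudinal migrants and nomads.
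4. At each counted site, relate log abundance to the traits, using correlation for continuous ones and analysis of variance for classes. Strong associations flag metrics for which equal weights will mislead.
5. Set aside well-separated sites and compute Σnt/Σn from effort-corrected counts n. Regress map values on these observations, and give both R² and slope.
6. Run the density version through the same test, then repeat with identical species in both versions so that missing estimates cannot explain the difference. Choose metric by metric, since some, such as the nomad share, may benefit from weighting.

Expect to lose half or more of the true gradient, with high values coming out too low. A good match in richness is no substitute for step 5. This advice rests largely on winter birds at about 20 km resolution, checked against imperfect counts that may favor equal weights, so let your own validation decide. Wherever you have reliable local abundances, use them.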